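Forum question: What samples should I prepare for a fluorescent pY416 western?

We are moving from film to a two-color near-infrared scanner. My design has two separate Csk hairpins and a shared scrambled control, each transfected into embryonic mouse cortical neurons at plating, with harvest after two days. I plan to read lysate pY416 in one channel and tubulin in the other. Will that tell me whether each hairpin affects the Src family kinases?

Best answer: Prepare a surface-protein pull-down as well as a lysate from every culture. In these neurons, lowering Csk leaves overall pY416 nearly unchanged but increases the share recovered with surface proteins. Your scanner may measure the total more precisely than film did, but it is still measuring the total, so two effective hairpins could both look inert.

Handle all three conditions side by side.

1. While the cells are intact, apply 0.5 mg/mL sulfo-NHS-biotin in PBS at 4°C for 30 minutes. Stop the reaction with two rinses of 50 mM glycine in PBS.
2. Extract in 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, plus EDTA-free protease and phosphatase inhibitors. Do not substitute a buffer containing SDS. The kinases are inside the cell, out of the label's reach, so you recover them only while they hold on to labeled proteins.
3. Keep the extracts on ice for an hour, sonicate, and clear at 5,000 × g for five minutes at 4°C.
4. Set aside the same fraction of each supernatant as input. Mix the remainder with 1% streptavidin-Sepharose slurry for an hour at 4°C.
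5. Wash the beads in 50 mM Tris, 150 mM NaCl and 2 M urea, and elute in sample buffer.
6. Put all pull-downs and inputs on one membrane, probe for pY416, and scan below saturation.

Divide each pull-down's pY416 by that of its own input, then compare each hairpin with scrambled. Tubulin is still useful for checking input loading. Provided labeling, capture and loaded proportions are equal, a higher ratio shows that a greater portion of the active kinase is associated with surface proteins. That might reflect activation at the membrane or extra binding of kinase that was already active, and the ratio cannot separate them.

Because simultaneous rises disappear in a ratio, plot three things for each hairpin: pull-down, input and their quotient.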